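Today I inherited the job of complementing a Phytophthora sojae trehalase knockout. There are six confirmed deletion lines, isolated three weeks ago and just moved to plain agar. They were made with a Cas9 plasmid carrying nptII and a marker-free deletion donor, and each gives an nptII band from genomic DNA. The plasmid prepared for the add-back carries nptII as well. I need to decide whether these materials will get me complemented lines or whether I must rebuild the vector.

My first impulse is to change markers, on the grounds that the old nptII will either keep the cells resistant or, once silenced, shut down the new copy. That would give up too soon. Resistance often disappears off drug while the DNA stays, and a fully silent line can be selected again with fresh nptII, with negligible background. The real danger is a nearly silent line, which would give me plates full of false positives. Reuse would be ruled out if nptII had replaced the trehalase gene, but our donor had no marker.

So most of my effort goes into choosing the recipient. I will keep subculturing all six without G418 now, while they are young and most likely to lose resistance. Then I will plate them on 50 μg/ml G418 with wild type and a resistant line. Any growth at all disqualifies a line.

For those that pass, I will run RT-PCR for nptII, using actin to check the cDNA and the resistant line to check the assay. I want no detectable transcript. The genomic band can stay.

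Next comes a rehearsal without plasmid. The protoplasts must regenerate well without drug and form no colonies on G418. Support for reuse comes from very few recipients in one strain, so I cannot skip this or assume wild-type efficiency. If colonies appear, I will try another line or passage longer and retest. Persistent background would send me to oxathiapiprolin.

Meanwhile I will put synonymous changes in the construct's original guide sites, in case Cas9 and the guide linger. I will transform with that construct and fresh nptII plasmid, select at 50 μg/ml, and repeat the no-plasmid control. If it is clean, I will isolate single zoospores and genotype them, expecting only some to be correct.

Before reading any phenotype, I will compare trehalase transcript with wild type at its usual stage, since correct inserts can be silent. That first batch will size the full screen: lines wanted ÷ (fraction correctly edited × fraction of those expressing).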